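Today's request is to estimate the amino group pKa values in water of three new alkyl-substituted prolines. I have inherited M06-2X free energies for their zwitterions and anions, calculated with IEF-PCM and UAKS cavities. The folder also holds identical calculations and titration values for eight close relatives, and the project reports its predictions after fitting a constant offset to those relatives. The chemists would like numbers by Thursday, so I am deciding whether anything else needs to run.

I would worry about this solvent model if I were converting raw free energies into unfitted pKa values against computed water and hydronium. Electron density leaks beyond the cavity, continuum variants handle it differently, and IEF-PCM with UAKS can end up a couple of units high. That is when D-PCM with explicit escaped-charge compensation is worth using.

Here, though, the scale is set by measured relatives. A shared upward shift disappears into the fitted constant, and IEF-PCM can then do as well or better. I will keep the existing calculations.

For each compound I will divide the deprotonation free energy, in kcal/mol at 298 K, by 1.364. The offset is the mean of measured pKa minus that quantity over the known prolines, and adding it to the three new values gives my predictions. To estimate uncertainty, I will leave out each known compound in turn, refit and predict it. After confirming that all the jobs used matching settings and their lowest conformers, I can send the results.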